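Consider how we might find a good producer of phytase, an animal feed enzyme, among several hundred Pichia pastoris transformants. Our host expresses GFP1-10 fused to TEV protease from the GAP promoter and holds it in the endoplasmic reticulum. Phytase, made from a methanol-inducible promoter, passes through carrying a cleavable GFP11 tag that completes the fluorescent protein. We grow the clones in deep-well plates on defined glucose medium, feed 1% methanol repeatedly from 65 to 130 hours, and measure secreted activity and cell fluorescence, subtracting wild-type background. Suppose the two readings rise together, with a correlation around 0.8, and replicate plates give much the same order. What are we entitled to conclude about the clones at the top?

The sensor reports tagged phytase entering the endoplasmic reticulum, whereas the activity assay reports functional enzyme reaching the medium. These could diverge among the highest expressers if folding or export becomes limiting, or if GFP1-10 runs short and fluorescence plateaus. A correlation near 0.8 argues against either effect dominating the population, although it leaves room for reshuffling among the leaders. Because activity is measured directly, any bright but poorly secreting clone will be apparent.

Continuous sensor production from the GAP promoter could also burden the cells. To distort the ranking, however, that cost would have to differ between clones enough to rival the often severalfold differences arising from phytase copy number and integration. Every transformant inherits the same sensor, and 65 hours on glucose gives slightly slower growers time to catch up before induction. The burden is therefore more likely to lower yields modestly across the plate than to reverse the order.

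Differences in cell density could raise both readings together if fluorescence is read per well. With the same carbon supply, most wells should reach similar densities, and optical density would identify exceptions. This bears mainly on claims about output per cell.

Clones that rank highly on both readings can therefore be taken as reproducibly among the best secretors of active phytase in this collection under these conditions, and fluorescence is a useful proxy for finding them. The single brightest need not be the best, and deep-well rank does not establish fermenter yield, so the leading ten or so should go forward to larger cultures, with secreted activity settling disagreements.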